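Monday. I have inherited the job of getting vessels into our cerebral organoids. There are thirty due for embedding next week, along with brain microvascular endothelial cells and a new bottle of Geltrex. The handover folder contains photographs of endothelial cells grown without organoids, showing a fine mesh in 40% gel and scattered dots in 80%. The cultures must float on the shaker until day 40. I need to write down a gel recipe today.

First I must judge the gel around real organoids, with real transfers and shaking, starting at 80%. Those scattered dots put me off, but I only need the droplet as temporary transport. Once it erodes and the growing tissue meets the cells, they can link up on the surface and move inward. What I cannot afford is a droplet that falls apart, and that happens readily even at 60%.

My day 8 mix will be 20 µL of Geltrex plus 5 µL holding 50,000 cells, made on ice and set for half an hour at 37°C. I will feed 1:7 endothelial to organoid medium with 50 ng/mL VEGF, wait three days, then start maturation medium and about 85 rpm.

The breakage threshold is not well quantified, and my bottle is untested. I will put ten organoids each in 70%, 80% and 90%, all at 2,000 cells per µL. I will log intact droplets and their area, then score CD31 coverage, junctions, loose ends and ingrowth. I will dilute only if 80% gives inadequate networks and 70% holds together.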